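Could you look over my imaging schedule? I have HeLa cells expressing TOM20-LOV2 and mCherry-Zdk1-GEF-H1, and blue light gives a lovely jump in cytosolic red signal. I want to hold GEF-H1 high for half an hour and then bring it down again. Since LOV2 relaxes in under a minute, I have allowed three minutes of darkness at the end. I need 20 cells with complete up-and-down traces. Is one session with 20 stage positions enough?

Your LOV2 is fused directly to TOM20, and that anchor tends to aggregate. It can release GEF-H1 well and still take it back poorly, so your traces may stay high long after LOV2 has relaxed.

I would rebuild it with moxBFP between TOM20 and LOV2, with a coiled-coil linker on each side of the tag. Expect only about half the cells to recover even then, and record at least 40.

Start with about 3 µW near 427 nm for 30 minutes, adjusting the power against release on your microscope. Dim it in three steps over 10 minutes, then allow 33 minutes of darkness. Save the BFP image for last, because taking it activates LOV2.

For each cell, calculate R = (F_lit − F_end)/(F_lit − F_base) from bleach-corrected cytosolic signals at full release, at the end and at baseline. A complete trace has R near one and cargo visibly back on mitochondria. Report how many cells fall short.

The redesign's benefit has not been quantified, so try this schedule on one dish before booking the main session.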